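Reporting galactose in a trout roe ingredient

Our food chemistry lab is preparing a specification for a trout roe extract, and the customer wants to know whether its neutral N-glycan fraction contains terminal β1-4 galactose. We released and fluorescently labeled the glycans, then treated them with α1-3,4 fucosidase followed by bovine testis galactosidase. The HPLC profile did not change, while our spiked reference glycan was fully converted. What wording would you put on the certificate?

First find out whether your assay can detect galactose linked to another galactose, by digesting a known Galβ1-4Gal glycan. Until then, write "resistant, unresolved."

Zebrafish egg glycans can carry that ending, and it defeats both of your reagents. Bovine galactosidase does not remove it, and it shelters the antenna's fucose from fucosidase. Your reference can therefore disappear while terminal β1-4 galactose in the sample goes untouched. Those qualitative observations may or may not extend to trout, so examine the extract directly.

Assign each peak a composition by LC-MS, allowing for your label's mass. Count three core mannoses and one galactose per antenna, and investigate surplus hexoses by MS/MS. They may simply be mannose, but a Hex2HexNAc1dHex1 antenna fragment points toward a cap.

Confirm linkage with a β1-4-specific galactosidase that passes the capped control, followed by fucosidase and another galactosidase digest. Include inactive-enzyme blanks and check each mass loss. If no enzyme passes, turn to authentic standards or methylation analysis and NMR. Certify absence only when the residue has been excluded for every peak.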